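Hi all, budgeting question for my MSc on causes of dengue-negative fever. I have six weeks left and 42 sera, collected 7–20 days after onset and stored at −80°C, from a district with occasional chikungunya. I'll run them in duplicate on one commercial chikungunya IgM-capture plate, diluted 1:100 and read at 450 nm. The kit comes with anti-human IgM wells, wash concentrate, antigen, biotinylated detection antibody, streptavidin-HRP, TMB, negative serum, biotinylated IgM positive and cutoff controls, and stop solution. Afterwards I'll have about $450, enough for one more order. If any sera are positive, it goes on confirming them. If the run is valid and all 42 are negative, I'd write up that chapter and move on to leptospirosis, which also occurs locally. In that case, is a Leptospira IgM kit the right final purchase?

Moving on depends on whether 42 negatives would really mean no chikungunya IgM. Timing seems fine, since IgM is usually detectable by the end of the first week, and an occasional early miss would not blank a set collected at 7 to 20 days. Storage at −80°C preserves IgM, 1:100 is a typical dilution, and capture avoids competition from IgG. With only occasional local chikungunya, all negatives would be believable.

But what makes a well turn yellow? It needs bound biotin to hold the streptavidin-HRP. In a patient well, that requires captured IgM to bind antigen, and the antigen to bind the biotinylated detection antibody. The positive and cutoff controls, as listed, are IgM that already carries biotin. They can be captured and give color with no working antigen or detection antibody at all. If either reagent were degraded or omitted, the controls could pass while every patient read negative, and the negative serum would look normal too. I have no evidence that these reagents are bad, but a valid run would not show that they are good.

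A known chikungunya IgM-positive human serum would test the whole chain. The samples take 84 wells, and assuming a 96-well plate with the three kit controls in duplicate, six remain. A reference or hospital laboratory may donate the few microliters needed. I would arrange that before running, because there is only one plate and the last $450 cannot be spent twice.

Leptospirosis itself is a sensible next target, since it occurs locally, resembles dengue and usually produces IgM within this sampling window. My hesitation is only about closing the first chapter on the kit controls, and I am confident that, as described, they cannot support it.

So I would put an unlabeled, known positive serum in two spare wells, treated exactly like the samples, and hold the order until the plate is read. If it reacts and all 42 are negative, the Leptospira IgM kit is the right purchase. If it fails, the negatives are uninterpretable and the money should go to repeating the chikungunya test.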